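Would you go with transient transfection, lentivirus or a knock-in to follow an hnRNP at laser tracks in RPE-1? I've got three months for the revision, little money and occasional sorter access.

I'd use lentivirus and sort two polyclonal pools, one dim and one a few times brighter. RPE-1 cells transduce well, you'd need only one sort, and you could be imaging in four to five weeks, including cloning.

Use a modest promoter such as PGK or UbC, since a large excess of hnRNP can aggregate and mask recruitment. Put monomeric GFP on an end already shown to tolerate tagging. Infect so that 20 to 30% of cells turn green, which gives mostly single integrations, and sort about a week later. Book that slot now. Avoid relying on puromycin or hygromycin, as hTERT RPE-1 is commonly resistant. Blasticidin at around 10 µg/mL, checked by kill curve, covers you if the sort falls through.

Confirm normal localization, blot against the endogenous protein and freeze early vials. If reviewers worry about overexpression, deplete the endogenous copy with a 3′ UTR siRNA. Antibody staining at tracks in parental cells is also cheap and persuasive, but fix within a few minutes, since hnRNP recruitment is often brief and followed by exclusion.

If dim cells show no stripe despite confirmed damage, your hnRNP may be tied up on RNA. Try the brighter pool, or an hour of 50 µM DRB to free it, though DRB can also block transcription-dependent recruitment. Stripes seen only in these conditions don't prove normal recruitment.

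Transients are useful for setting laser conditions meanwhile, and electroporation is the fallback if you lack lentiviral approval. I'd attempt a knock-in only if a reviewer explicitly demanded endogenous tagging. It can take two to three months, so start it immediately and make the lentiviral pools alongside.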